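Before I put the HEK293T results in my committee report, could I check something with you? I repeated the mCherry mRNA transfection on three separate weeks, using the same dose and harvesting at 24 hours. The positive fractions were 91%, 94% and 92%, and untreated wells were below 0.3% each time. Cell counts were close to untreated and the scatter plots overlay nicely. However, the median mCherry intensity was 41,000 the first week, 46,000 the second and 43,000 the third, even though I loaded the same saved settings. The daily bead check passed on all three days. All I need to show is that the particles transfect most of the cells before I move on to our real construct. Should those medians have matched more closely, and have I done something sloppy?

No, those medians didn't need to match more closely, and nothing here suggests sloppiness. They average about 43,300 with a CV of roughly 6%, which is very good agreement for transfections done in three separate weeks.

Saved settings and a passing bead check tell you that the cytometer is behaving consistently, but they can't make the cells identical. Small differences in confluence, passage number and pipetting change how much mRNA each cell takes up and how much protein it makes. Even an hour's difference in harvest time can move the median a little, and the bead check itself allows some instrument variation. Together, those easily account for a range of 41,000 to 46,000.

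Your claim rests on the positive fraction anyway, and 91%, 94% and 92% against a background below 0.3% establishes it clearly. The similar cell counts and scatter also indicate that you are getting that delivery without obvious toxicity.

For the report, you could write: "LNP delivery of mCherry mRNA yielded 92.3 ± 1.5% positive HEK293T cells at 24 hours (mean ± SD, three independent experiments), compared with less than 0.3% in untreated controls. Cell counts were similar to those of untreated wells." Add the dose, and show the three individual points beside one representative histogram overlaid on untreated cells, with the gate marked. The medians can go in the legend if you want them, labelled as arbitrary units and stating whether they describe all cells or only the positives. They need no normalization or statistical test for this purpose.

I would move on to the real construct without another repeat. When you do, include a well of mCherry particles at this dose in each experiment. You now know what that control should look like, so if the new construct gives a weak signal, you can quickly tell whether the cells had a bad week or the new preparation needs attention.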